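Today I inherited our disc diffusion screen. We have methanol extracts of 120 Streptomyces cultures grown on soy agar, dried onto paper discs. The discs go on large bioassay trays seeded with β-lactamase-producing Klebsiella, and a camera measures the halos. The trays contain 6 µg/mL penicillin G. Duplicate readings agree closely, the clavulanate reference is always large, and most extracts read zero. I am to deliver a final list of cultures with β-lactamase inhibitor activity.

The camera can only measure a halo that forms, and discs depend on the same biology as agar plugs. With this little penicillin, partly blocked enzyme can probably keep the lawn alive. Some zeros could therefore conceal weak activity. Close duplicates show precision, and the reference shows that strong inhibition registers. Neither tells me about faint inhibition, so I need to vary the penicillin.

First, I will pour matched trays at 0, 6 and 60 µg/mL, using 0, 10 and 100 µL of 60 mg/mL stock for each 100 mL of agar. Every extract gets an equally loaded disc on all three.

Second, I will inspect the lawns myself. The highest dose must allow confluent growth, and dried solvent-only discs must leave no halo. If the lawn is patchy, I will titrate and keep the highest dose that grows evenly. I will add a known weak extract if we have one.

Third, I will compare trays. Penicillin-dependent halos at both doses make an extract a candidate, and a halo only at 60 points to a weaker or scarcer inhibitor. A halo at zero means an antibiotic, possibly covering an inhibitor too.

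Fourth, I will check harvest dates. I want material from about days 7–8, with earlier and later harvests where possible, because production can fade.

Fifth, I will test whether hits block nitrocefin hydrolysis by cell-free Klebsiella extract, against a methanol control. Any claim of clavulanic acid needs separate HPLC of an imidazole-derivatized aqueous extract.

Finally, extracts blank throughout go down as "not detected," with medium, culture age and doses.

The case for 60 rests on limited plug evidence, so I cannot assume it is optimal for discs. A clavulanate dilution series at both doses will show whether I gain sensitivity on these trays.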